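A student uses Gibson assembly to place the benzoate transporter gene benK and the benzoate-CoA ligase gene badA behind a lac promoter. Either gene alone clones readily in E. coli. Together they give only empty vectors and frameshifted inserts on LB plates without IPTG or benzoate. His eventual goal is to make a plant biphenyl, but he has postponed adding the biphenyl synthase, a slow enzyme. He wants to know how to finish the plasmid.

Question 1. Why might the pair fail when nothing has been induced or fed?

Answer. The lac promoter leaks, and LB probably contributes traces of usable aromatic acids. Together, the proteins can turn these into thioesters that E. coli cannot metabolize, gradually using up free CoA. Further colony picking would mostly uncover more defective plasmids.

Question 2. What should he assemble next, and does the slow enzyme matter?

Answer. He should join all three genes on one plasmid in a single reaction. Biphenyl synthase uses benzoyl-CoA and the host's malonyl-CoA, releasing CoA. It only has to keep up with trace production, so its benefit can outweigh both its slowness and the extra DNA.

Question 3. What remains to be checked if colonies appear?

Answer. He should sequence them, assay thioester formation, and look for increased benzoate sensitivity relative to cells without benK, at several doses with and without IPTG. CoA depletion itself remains a likely explanation only. He can probe it by comparing recovery of the pair on defined medium and LB.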